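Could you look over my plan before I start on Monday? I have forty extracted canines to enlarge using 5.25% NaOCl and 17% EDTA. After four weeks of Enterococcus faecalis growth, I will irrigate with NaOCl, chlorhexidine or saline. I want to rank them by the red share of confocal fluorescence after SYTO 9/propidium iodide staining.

Enlarge the canals with saline instead, and use no NaOCl anywhere in preparation. Especially with EDTA, it can make bacteria-free dentin stain red, fading outward from the canal as though bacteria had died there. Washing cannot reverse this.

Your NaOCl treatment may therefore still rank too highly. The evidence is thin, so put uninfected canines through every full treatment and image them identically at matching locations. Score only bacteria inside tubules, checking that these controls show almost no killing. If the signals remain inseparable, report that and rank by culture.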